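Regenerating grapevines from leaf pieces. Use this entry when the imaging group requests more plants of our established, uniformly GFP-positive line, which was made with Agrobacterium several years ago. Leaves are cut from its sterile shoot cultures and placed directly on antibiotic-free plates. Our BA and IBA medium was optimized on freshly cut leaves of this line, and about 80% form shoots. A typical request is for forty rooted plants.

1. Use the standard medium. A fresh screen of auxin types and doses is needed when a recipe tuned on healthy leaves fails on newly infected cells under selection. These leaves undergo neither inoculation nor selection, so the recorded rate applies.
2. Plate about 100 pieces, because roughly eighty responding explants leave room for rooting losses.
3. Transfer every two weeks to the same medium to replenish nutrients and hormones.
4. Root shoots as usual, then check fluorescence and appearance, since tissue culture occasionally produces silenced or off-type plants.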